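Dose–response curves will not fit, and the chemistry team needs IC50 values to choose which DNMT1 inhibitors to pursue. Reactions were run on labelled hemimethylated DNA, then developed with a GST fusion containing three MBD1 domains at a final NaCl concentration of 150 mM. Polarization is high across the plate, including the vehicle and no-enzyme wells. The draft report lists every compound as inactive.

Withhold the ranking, because this plate probably could not detect methylation. At 150 mM NaCl, the tandem fusion binds substrate and product almost equally, most likely through nonspecific attraction to the DNA backbone. Inhibited and uninhibited reactions consequently look alike.

To correct this, raise both salt and protein at the detection step. Repeat the reactions without NaCl so that DNMT1 stays active. Add an equal volume of 800 mM NaCl containing 3 µM fusion, giving 400 mM and 1.5 µM, with 10–20 nM final probe. This also quenches the enzyme and releases its DNA. Read after 10–15 minutes. A small salt increase may be insufficient, and competitor DNA has not been tested as a remedy.

Success varies from lab to lab, so try known substrate–product mixtures first and look for a clear linear rise. If separation is poor, titrate both DNAs to several micromolar fusion over 150 to at least 400 mM NaCl.

Once the controls separate, normalize to vehicle and no-enzyme wells and refit the IC50 values. Flag compounds that shift an enzyme-free 1:1 substrate–product mixture, since they disturb the readout itself.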